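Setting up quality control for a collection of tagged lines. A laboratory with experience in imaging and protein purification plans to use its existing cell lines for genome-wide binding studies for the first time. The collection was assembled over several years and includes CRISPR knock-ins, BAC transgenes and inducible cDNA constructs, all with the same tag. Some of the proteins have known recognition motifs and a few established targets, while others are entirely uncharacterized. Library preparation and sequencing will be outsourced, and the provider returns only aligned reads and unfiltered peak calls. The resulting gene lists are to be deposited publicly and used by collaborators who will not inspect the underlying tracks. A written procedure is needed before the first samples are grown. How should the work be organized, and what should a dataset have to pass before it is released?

Organize the work around matched controls, because tag artifacts and sticky promoters can reproduce as well as real binding.

1. Verify identity, mycoplasma status, fusion size, localization and expression, titrating inducible constructs toward endogenous levels.
2. Pilot known factors from each construct type.
3. Run two biological replicates with input, plus untagged and nuclear tag-only controls.
4. Recall peaks yourselves against controls, removing blacklisted regions. For BAC lines, also exclude and report the clone's whole source interval, where extra copies can create peaks despite controls. Restore individual peaks only on independent evidence, such as a strong motif.
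5. Require about 20 million usable fragments per replicate, over 1% of reads in peaks, and peaks passing an irreproducible discovery rate of 0.05.
6. Flag peaks shared across unrelated proteins.
7. Require expected motifs and targets where known, and otherwise confirmation with an independent antibody or tag.

Have someone inspect tracks before signing off, and put confidence grades and flags inside the gene lists, where collaborators will see them.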